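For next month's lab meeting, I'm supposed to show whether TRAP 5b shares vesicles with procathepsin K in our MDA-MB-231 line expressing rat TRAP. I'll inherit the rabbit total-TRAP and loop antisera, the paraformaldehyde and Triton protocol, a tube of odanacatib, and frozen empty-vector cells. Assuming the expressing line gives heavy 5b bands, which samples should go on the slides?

Heavy bands would tell me 5b is somewhere in the culture. To put it in a vesicle, I'd be leaning on absent loop staining, and that's the weak link. Mock cells of this line have no detectable 5b, yet the total antiserum picks out procathepsin K vesicles that the loop antiserum doesn't. Perhaps the loop is masked, or perhaps the sera just perform differently.

So the empty-vector cells are the first thing to thaw. Odanacatib is no shortcut, because overexpressers still contain cleaved TRAP after a day at 100 nM.

I'll check the empty-vector lysate on a reducing blot for precursor without fragments. Then both lines get each antiserum plus the procathepsin K stain, on the same day and at the same settings. For punctateness, I'll take 100 × standard deviation / mean intensity over each cell's cytoplasm in summed stacks.

Only a readable control without the mismatch would justify a tentative 5b call. Failing that, my slide will say "total-TRAP staining in procathepsin K-positive vesicles, isoform not assigned".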